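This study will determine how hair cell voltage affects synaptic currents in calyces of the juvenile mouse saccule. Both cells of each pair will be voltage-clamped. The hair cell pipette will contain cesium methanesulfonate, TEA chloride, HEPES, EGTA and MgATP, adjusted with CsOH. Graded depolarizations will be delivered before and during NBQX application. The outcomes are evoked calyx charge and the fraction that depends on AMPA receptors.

Evoked currents will be analyzed conventionally. Potassium ejection can imitate transmission when a potassium-filled presynaptic electrode loses its seal, but our filling solution contains no potassium, so no screening for that artifact is planned. Routine seal and series resistance criteria will apply.

We will subtract the prestimulus baseline, integrate calyx current over each step, and average repeats within pairs. Charge will be plotted against hair cell voltage. The AMPA receptor fraction will be calculated as one minus the ratio of charge in NBQX to control charge, with each pair as one replicate.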